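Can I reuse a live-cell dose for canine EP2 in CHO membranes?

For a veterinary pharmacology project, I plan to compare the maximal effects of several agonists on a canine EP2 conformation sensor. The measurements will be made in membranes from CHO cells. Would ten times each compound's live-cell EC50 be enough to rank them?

Possibly not. Disrupting HEK293-derived cells lowers potency at several prostanoid receptors, including EP2, roughly 5- to 30-fold, so full agonists can look partial. Labs' findings conflict, and canine EP2 in CHO is an open question, so test it.

In cells and membranes under matched conditions, divide the response to your dose by the response to a saturating one, confirming that more adds nothing. If both reach about 90%, carry on. If cells do but responsive membranes fall short, fit full membrane curves and rank the agonists at their plateaus.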